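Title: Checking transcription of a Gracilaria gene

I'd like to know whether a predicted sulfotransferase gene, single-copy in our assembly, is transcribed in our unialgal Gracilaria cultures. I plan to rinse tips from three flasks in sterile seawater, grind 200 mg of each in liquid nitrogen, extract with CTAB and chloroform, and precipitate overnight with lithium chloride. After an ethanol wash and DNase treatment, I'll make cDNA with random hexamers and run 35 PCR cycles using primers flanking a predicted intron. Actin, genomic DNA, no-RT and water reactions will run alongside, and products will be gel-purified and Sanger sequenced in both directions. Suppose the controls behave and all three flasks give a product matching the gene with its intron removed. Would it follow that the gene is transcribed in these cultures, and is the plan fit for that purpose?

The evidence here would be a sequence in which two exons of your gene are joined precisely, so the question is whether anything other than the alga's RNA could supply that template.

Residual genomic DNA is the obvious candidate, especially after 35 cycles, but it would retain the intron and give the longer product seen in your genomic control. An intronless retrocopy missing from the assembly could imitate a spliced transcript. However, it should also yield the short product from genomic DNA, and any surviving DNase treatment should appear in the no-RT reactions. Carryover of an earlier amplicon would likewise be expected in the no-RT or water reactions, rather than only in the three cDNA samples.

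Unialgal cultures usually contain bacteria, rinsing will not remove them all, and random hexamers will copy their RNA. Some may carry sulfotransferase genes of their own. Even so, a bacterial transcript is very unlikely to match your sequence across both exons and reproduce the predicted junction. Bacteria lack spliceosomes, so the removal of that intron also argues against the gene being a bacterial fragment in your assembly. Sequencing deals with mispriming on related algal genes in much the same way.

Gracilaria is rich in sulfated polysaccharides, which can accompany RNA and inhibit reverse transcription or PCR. RNA can also be lost or degraded during a long CTAB extraction and overnight lithium chloride precipitation. Could any of this produce the result you describe? Inhibition, loss and degradation all reduce the amount of usable template. They can weaken or erase a band, but they cannot supply your gene's sequence with its intron precisely removed.

The extraction would become a real worry if the result or the question were different. If you saw no product, a rare transcript might simply have been lost, and a good actin band would not exclude that, because actin is probably far more abundant. If you were comparing expression between cultures, or preparing sequencing libraries, poor yield and uneven integrity could distort the answer. In those cases it would be worth trying quick guanidine lysis and a silica column. Here, however, you are asking only about presence, and a sequence-verified product from all three flasks would itself show that enough RNA survived.

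I would go ahead as planned. With the controls behaving, it would follow with high confidence that the gene is transcribed in these cultures and that at least some of its RNA is spliced. Thirty-five cycles can detect very rare RNA, so expression level and enzyme activity would remain separate questions.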